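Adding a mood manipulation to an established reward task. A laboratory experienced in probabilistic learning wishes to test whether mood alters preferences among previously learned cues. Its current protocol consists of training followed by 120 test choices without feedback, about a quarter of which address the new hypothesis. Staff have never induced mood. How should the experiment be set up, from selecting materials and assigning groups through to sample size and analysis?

Keep training unchanged and induce mood between training and test, so that it cannot affect learning. Randomise participants who meet the usual learning criterion to sad or neutral films, stratified by training accuracy, with automated allocation to keep staff blind. Add a happy group if the direction of mood matters.

Choose validated clips of three to five minutes, such as the sad scene from The Champ and a calm nature documentary, and pilot them with about 20 people each. Use private booths and headphones, aiming for a sadness difference of at least one standard deviation. If films disappoint, try autobiographical recall with music. Ethics approval should cover screening, a content warning, a distress procedure and a cheerful closing clip.

Mood fades within minutes, so give test instructions beforehand and put the 30 critical choices straight after the first film, with only essential fillers. If all 120 are needed, use three blocks with a fresh clip before each, but keep the critical choices in block one. Later clips can renew mood ratings while the effect on choices shrinks, so spreading those trials evenly could double or triple the sample needed. How fast it shrinks is uncertain, so plot group differences by block and trial position. Collect brief valence and arousal ratings at baseline, after each film and after testing.

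Plan on 100 completers per group for 80% power at d = 0.4, refined by simulation from existing data. Preregister a mixed-effects logistic regression on block one, testing mood by cue value, adjusting for training accuracy, with participant intercepts and value slopes. Analyse everyone as randomised, and use the remaining pairs to check whether mood merely makes choices noisier, remembering that late trials may understate this too.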